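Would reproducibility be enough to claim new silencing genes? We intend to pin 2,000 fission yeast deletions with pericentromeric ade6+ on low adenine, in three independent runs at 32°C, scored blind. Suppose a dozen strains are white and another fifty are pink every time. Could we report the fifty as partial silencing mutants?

**Best answer.** Your repeats all use one indirect measure. Repetition removes chance errors, but anything that moves the measure for an unrelated reason will move it in every run.

Many deletions probably affect colony pigment without affecting heterochromatin, and those would be pink three times over. Fifty is therefore likely to overstate your discoveries considerably, even if some are real.

Select on growth without adenine instead. Your whites are about as dependable as strong growers, but intermediate growers are around four times likelier than pinks to be known silencing genes. Pin quadruplicates on adenine-free PMG for roughly five days, until a mild control such as sir2Δ separates from wild type. Rate growth as strong, intermediate, marginal or wild type. Take all of the first two classes, with no colour condition or allowance for pinks, and report those whose deletions check out and whose native centromeric transcripts at least double.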